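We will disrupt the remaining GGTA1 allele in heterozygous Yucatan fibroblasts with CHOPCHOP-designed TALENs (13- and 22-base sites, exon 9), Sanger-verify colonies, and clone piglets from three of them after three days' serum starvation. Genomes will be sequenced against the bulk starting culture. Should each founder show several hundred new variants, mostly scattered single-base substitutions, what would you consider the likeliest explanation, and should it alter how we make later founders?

The likeliest explanation is ordinary somatic and culture-acquired mutation, made visible by cloning. It gives no reason to change the TALENs or the way you make later founders.

Each fibroblast accumulates its own substitutions in the donor animal and during culture, and several hundred per cell is unremarkable. In the bulk culture, variants private to one lineage are too rare to call. Once a single nucleus gives rise to a piglet, they appear throughout the animal as heterozygous and apparently new. Unedited clones would show the same thing.

Could off-target cutting be responsible, particularly with one site only 13 bases long? Efficient cleavage requires two TALEN monomers bound in the right orientation and spacing, and repair mostly leaves small insertions or deletions at those sites. To explain your result, the nucleases would have to act at hundreds of unrelated positions and leave mainly substitutions. A few off-target indels are possible, and would be recognisable in the same sequence data, but they could not account for this number or pattern.

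Only about 1–2% of the genome encodes protein, so expect roughly a handful of coding changes per founder, nearly all heterozygous. Piglets from the same colony should share many variants, while different colonies should carry largely different sets. Continue with early-passage cells and several independent colonies, and let routine outcrossing separate the background variants from the GGTA1 knockout.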